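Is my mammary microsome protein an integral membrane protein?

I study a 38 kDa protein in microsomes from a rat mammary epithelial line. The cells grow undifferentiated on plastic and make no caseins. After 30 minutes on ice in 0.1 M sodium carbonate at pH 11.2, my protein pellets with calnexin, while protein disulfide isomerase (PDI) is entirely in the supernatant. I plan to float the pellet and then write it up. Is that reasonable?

Go ahead and float the carbonate pellet, since that separates membrane-bound protein from insoluble material that merely sediments. Resuspend it in dense buffered sucrose, overlay with lighter layers and ultracentrifuge overnight in the cold. Collect from the top and blot every fraction, including the bottom, for your protein and calnexin. If they rise together, report carbonate-resistant membrane association.

Carbonate does mislead with casein-filled organelles from lactating gland. There, some luminal protein remains after treatment and can accompany membranes up a gradient. Such samples call for saponin in a pH 7.4 buffer with EDTA, NaCl, DTT and a little Tween 20 to dissociate the micelles. Your cells make no caseins, however, so there are no micelles to disperse. The complete release of PDI also shows that your vesicles emptied, and you have no reason to change buffers.

Use the usual care in your wording. Carbonate resistance is consistent with an integral protein, but lipid anchors and unusually tight peripheral binding can also produce it. To claim that the protein spans the bilayer, add topology evidence such as protease protection.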